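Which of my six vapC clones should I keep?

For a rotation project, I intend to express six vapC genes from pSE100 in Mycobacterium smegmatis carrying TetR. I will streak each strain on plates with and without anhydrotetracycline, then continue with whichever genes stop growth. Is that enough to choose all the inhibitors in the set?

You could discard a real inhibitor on those streaks. In your system, Rv3320c looks inactive when induced, yet yields at least a thousand times fewer transformants than empty vector when TetR is absent.

Alongside induction, put all six plasmids into TetR-free cells, and do likewise with the same amount of empty pSE100. Compare colonies per microgram. Look for a drop of a thousandfold or more, since tenfold can occur with other constructs too. Keep every gene that either test flags, and log the rest as negative at the expression achieved.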